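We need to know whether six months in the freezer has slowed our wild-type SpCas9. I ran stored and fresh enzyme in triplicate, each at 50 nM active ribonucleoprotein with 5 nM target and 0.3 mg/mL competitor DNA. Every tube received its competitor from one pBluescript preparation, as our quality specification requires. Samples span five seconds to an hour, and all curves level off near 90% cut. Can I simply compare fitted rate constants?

Yes, you can. Rate comparisons become misleading when one competitor stands in for another at equal mass, especially when sheared genomic DNA replaces plasmid and depresses the final yield with little further effect on the fast rate. Your tubes all contain the same plasmid preparation at the same dose, and they reach the same high plateau, so that concern does not apply.

Fit each replicate to Y = A(1 − exp(−kt)), where Y is the cleaved share of total target. Inspect the residuals, and if they clearly call for two phases, use that model for both enzyme stocks. Make sure several samples fall on the rising part of each curve.

Next, take the logarithm of each rate, calculate the mean difference between stored and fresh enzyme with its confidence interval, and exponentiate to obtain a ratio. Judge that interval against the slowdown your specification permits. Because you matched active concentrations, the ratio tells you whether the surviving enzyme works more slowly. You need no additional competitor experiments.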